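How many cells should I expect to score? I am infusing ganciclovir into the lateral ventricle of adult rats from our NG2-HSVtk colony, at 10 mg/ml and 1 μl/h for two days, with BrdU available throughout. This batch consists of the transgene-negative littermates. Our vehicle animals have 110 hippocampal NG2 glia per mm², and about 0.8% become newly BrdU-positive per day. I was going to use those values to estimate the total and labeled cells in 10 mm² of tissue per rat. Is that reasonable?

Use your vehicle density and resting labeling rate, just as you planned. These littermates have no HSVtk to activate ganciclovir efficiently, so there should be no wave of killing to change either value.

Resting rates become misleading in transgene carriers. There, dividing NG2 glia die, their neighbors divide to replace them, and continuing infusion probably kills the replacements in turn. Your dose could then remove nearly all hippocampal NG2 glia within two days. Without the initial deaths, that process never starts.

Work through it as follows.

1. Record the dose as 10 mg/ml × 1 μl/h × 24 = 240 μg daily, so that it can be matched in any carriers you treat later.
2. Take the surviving fraction as 1. You expect 110 × 10 = 1,100 NG2 glia per rat in your sampled area.
3. Estimate the labeled fraction as daily rate × days, which is adequate for small fractions. That gives 0.8% × 2 = 1.6%, or roughly 18 cells. Such a small count will be noisy, so sample more area if you need precision.
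4. Identify the glia by NG2 together with Olig2 to exclude pericytes, and then score BrdU within that population.
5. Compare each hemisphere with the matching side in vehicle animals. Stay clear of the cannula track, where injury can stimulate division regardless of genotype.
6. Record pericyte coverage and blood-brain barrier leakage if these rats will serve as specificity controls.

Experience with this ablation system differs between labs, so confirm in your own sections that the drug alone leaves density unchanged. If you see a marked loss or a surge in BrdU, repeat the genotyping and look for surgical damage or a problem with the infusate.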